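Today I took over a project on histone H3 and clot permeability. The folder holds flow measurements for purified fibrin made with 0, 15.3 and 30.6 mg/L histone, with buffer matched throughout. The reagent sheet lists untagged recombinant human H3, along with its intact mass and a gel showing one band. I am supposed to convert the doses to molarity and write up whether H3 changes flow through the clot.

A histone's mass concentration converts to molarity only when I know what share of the protein is that histone. This becomes a problem with arginine-rich calf thymus fractions such as type VIII-S. They are traditionally called H3, yet the limited LC-MS/MS evidence points to mostly H4 and H2 variants. With such a bottle, I would report mixed core histones by mass and have the lot analyzed.

Our sheet, though, specifies recombinant H3, and the mass and gel support its identity and purity. It was never extracted from thymus chromatin alongside the other core histones. There is no mixture to correct for, and I have no reason to commission a histone composition analysis.

I will do the ordinary conversion, dividing mg/L by the molecular mass of 15.3 kDa. That makes the doses 0, 1 and 2 µM. Next I will plot permeability against dose, compare the treated clots with their buffer controls, and describe any reproducible difference as an effect of H3 under our conditions.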